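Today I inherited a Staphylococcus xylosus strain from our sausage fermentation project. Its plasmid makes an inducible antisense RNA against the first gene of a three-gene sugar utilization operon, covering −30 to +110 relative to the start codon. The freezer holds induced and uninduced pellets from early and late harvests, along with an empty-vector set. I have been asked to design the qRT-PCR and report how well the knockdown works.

The decision that matters most is where my primers sit. Two primers inside the covered stretch would count the antisense and its plasmid as target. Moving both downstream is tempting, but that RNA may outlast a cut at the paired site, and I could end up calling a working construct a failure. I need one primer on each side of +110.

1. I will put the main forward primer at +15 to +35 and the reverse at +175 to +195. Only RNA unbroken across that span can contribute. The antisense lacks the reverse site, so it cannot amplify exponentially.
2. To see how far any loss extends, I will add a product at about +260 to +380 and one in each later gene.
3. I will track the antisense with one primer in its transcribed vector sequence and one in the insert.
4. I will treat the RNA with DNase and make one random-primed cDNA per sample for all assays.
5. I will process both harvests, since knockdown can fade if antisense levels decline.
6. For each amplicon separately, I will take ΔCt as target minus reference, subtract uninduced ΔCt from induced ΔCt, and report 2^(−ΔΔCt) as the fraction remaining.

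The main pair must give no meaningful product from plasmid free of chromosomal DNA, and no response to inducer in the empty-vector set. Abundant antisense might also hinder the reactions and exaggerate a drop. I will therefore mix equal amounts of induced and uninduced RNA before reverse transcription and check that the signal equals their linear average.

Support for local loss is narrow and other labs' results are mixed, so my own amplicons must show whether it happens here. A drop confined to the boundary product means a local effect. If later genes fall too, they may contribute to any phenotype. If nothing falls although antisense is induced, I will measure protein or activity.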